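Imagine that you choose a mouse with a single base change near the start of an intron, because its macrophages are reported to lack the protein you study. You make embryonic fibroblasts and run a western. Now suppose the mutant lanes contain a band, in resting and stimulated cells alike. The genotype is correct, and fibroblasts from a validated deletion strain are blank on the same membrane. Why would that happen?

Your mutant is making the protein. A splice-donor mutant can do that in fibroblasts despite a reported blank in macrophages, and the empty deletion lane argues against a stray antibody reaction.

We are less sure of the reason. All the coding exons are still there, and most likely the damaged site lets some transcripts yield protein. You may be tempted to say that the two cell types splice differently, but that hasn't been established. The macrophages might contain protein too, below what that assay could see. To explore that, you would put both cell types on one blot. And please don't assume that your band represents a complete or working protein.

Many splice mutants are effectively null, so test each new one. Probe your own cells for total protein, untreated and treated, beside diluted wild type and a validated null, using an antibody that binds outside any skipped exons. In our example, you already have the answer. Call the allele leaky, and use the deletion whenever your argument requires the protein to be gone.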